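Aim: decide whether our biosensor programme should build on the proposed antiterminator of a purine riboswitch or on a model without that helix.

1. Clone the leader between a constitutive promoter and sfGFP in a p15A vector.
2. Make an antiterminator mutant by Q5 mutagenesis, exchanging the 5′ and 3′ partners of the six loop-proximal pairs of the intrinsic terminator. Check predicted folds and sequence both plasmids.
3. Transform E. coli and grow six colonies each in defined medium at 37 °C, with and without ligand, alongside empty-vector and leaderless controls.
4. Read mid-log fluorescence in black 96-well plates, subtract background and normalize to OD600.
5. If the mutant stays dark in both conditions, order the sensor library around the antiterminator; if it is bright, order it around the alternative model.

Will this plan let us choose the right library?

The decision rests on the swap destroying the proposed antiterminator while leaving termination intact. If both assumptions hold, the terminator should form regardless of ligand and the mutant should stay dark.

Several ordinary failures are already covered. Sequencing catches cloning errors, the empty vector measures autofluorescence, and the leaderless construct reveals effects of ligand on growth or general expression. Poor ligand uptake, or saturation by endogenous purines, would show up as a wild-type leader that fails to switch.

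The wrong library could nevertheless be ordered with all those checks looking normal. Exchanging partners preserves complementarity, but it changes stacking at the boundaries, reverses the loop-closing pair and alters the sequence emerging from RNA polymerase. An intrinsic terminator must fold during the brief pause at its U-tract, and folding begins near the loop, exactly where twelve bases have been changed. An equilibrium prediction cannot establish that this still happens in time. A leaky mutant terminator would give bright cells even if the antiterminator were real, and step 5 would count that as support for the alternative. Nothing in the plan measures the altered terminator independently.

Darkness is more informative, but it is not unique to the proposed helix. A model without that helix still needs some way to prevent termination in the on state. If the swapped bases participate in that mechanism, for example through overlap with an aptamer that activates expression, both models predict a dark mutant. The stated facts do not exclude this.

As written, the plan carries a substantial risk of selecting the wrong library. The ambiguity is fairly certain, although its likelihood depends on the sequence. Two additions should precede the order. First, test the original and swapped terminators without the upstream competing sequence, accepting a bright result only if both terminate comparably well. Second, accept a dark result only if compensatory changes restoring the proposed antiterminator, designed to preserve aptamer pairing, recover expression.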